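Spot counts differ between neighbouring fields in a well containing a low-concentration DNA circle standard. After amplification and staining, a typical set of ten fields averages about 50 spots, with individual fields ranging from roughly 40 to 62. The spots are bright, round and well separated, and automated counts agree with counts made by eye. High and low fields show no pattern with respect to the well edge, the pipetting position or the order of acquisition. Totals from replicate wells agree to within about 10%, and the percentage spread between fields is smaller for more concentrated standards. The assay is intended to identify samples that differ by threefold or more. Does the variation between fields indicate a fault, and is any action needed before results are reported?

No, this is normal counting variation, and no corrective action is needed. Circles land at random, so counts per field follow a Poisson distribution, with a standard deviation equal to the square root of the mean. At 50 spots that is about 7, making a range of 40 to 62 across ten fields just what is expected. The smaller percentage spread at higher concentrations has the same explanation.

Ten fields give about 500 spots and a counting error near 4.5%. Both this and the 10% agreement between wells are small beside a threefold difference.

Results can be reported as the total or mean count per well, with precision taken from replicate wells. High and low fields should all be retained.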